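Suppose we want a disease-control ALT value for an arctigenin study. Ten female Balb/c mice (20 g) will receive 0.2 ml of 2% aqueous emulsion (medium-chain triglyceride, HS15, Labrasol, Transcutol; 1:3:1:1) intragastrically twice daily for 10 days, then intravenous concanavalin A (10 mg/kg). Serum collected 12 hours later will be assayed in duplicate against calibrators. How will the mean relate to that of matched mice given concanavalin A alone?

The two means should be about the same. Intravenous concanavalin A activates T cells and NKT cells in the liver, and the resulting hepatocyte death typically raises ALT from a few tens of units per litre to many hundreds or thousands by 12 hours.

That expectation would fail if ten days of oil, surfactants and solvent injured the liver or primed it for inflammation, so the dose is worth working out. Each 0.2 ml of 2% emulsion contains roughly 4 mg of excipients, giving about 400 mg/kg daily. Of that, roughly 200 mg/kg is HS15 and 70 mg/kg is each of the other three. These are modest oral doses of well-tolerated ingredients, and liver effects would be expected only at much higher exposures. The oil amounts to just over 1 mg a day, which is trivial beside the fat in chow.

The vehicle is therefore very unlikely to shift the response. Both groups should show similarly high ALT, within the wide scatter usual for this model, and the mean will serve as your disease-control value.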